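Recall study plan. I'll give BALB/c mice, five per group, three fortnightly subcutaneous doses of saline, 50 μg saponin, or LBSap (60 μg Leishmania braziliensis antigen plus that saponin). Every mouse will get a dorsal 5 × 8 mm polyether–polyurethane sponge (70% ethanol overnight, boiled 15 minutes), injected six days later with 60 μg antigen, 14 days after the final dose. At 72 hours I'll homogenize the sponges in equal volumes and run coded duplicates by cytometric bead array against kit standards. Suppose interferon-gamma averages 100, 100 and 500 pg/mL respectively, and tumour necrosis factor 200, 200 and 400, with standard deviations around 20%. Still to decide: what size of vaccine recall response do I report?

The relevant comparison is LBSap against saponin alone, since those groups differ only in whether the immunizations contained antigen. Saponin and saline give the same means, so the adjuvant alone has no apparent lasting effect on either readout.

The sponge and the injection will cause some inflammation. Could that mimic recall? It would have to be much stronger in the vaccinated mice for reasons unrelated to vaccination, but every mouse gets the same sponge, antigen challenge and harvest time. The foreign-body reaction and any innate response to antigen are therefore already included in the control values of 100 and 200 pg/mL. Nor has that background masked the response, since the vaccinated means stand well above it.

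For interferon-gamma, the difference is 500 − 100 = 400 pg/mL. Standard deviations near 100 and 20, with five mice per group, give a rough 95% confidence interval of 275 to 525 pg/mL. For tumour necrosis factor, the difference is 400 − 200 = 200 pg/mL, with a rough interval of 100 to 300. I will average the duplicates so that each mouse counts once.

I will report a vaccine recall response at 72 hours of fivefold for interferon-gamma (an increase of 400 pg/mL) and twofold for tumour necrosis factor (an increase of 200 pg/mL), relative to either control group.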